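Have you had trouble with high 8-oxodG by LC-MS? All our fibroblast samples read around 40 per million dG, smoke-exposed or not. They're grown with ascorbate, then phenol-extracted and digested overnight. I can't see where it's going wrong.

That pattern most likely means oxidation during sample preparation. Background should be around one per million dG or a few at most, so 40 would bury a smoke effect. I'd check these in order:

1. Phenol extraction can oxidise guanine, especially with trace iron. Switch to sodium iodide extraction with 0.1 mM desferrioxamine in cold, Chelex-treated buffers, and avoid drying the DNA.
2. Overnight digestion gives oxidation time to accumulate. Use nuclease P1 then alkaline phosphatase, about an hour each at 37 °C, with desferrioxamine present.
3. Residual ascorbate can drive metal redox cycling at lysis, and it generates peroxide in medium. Wash thoroughly and compare cells grown without it.
4. dG can oxidise in the ion source. Make sure it separates from 8-oxodG, and integrate only the peak matching your labelled internal standard.

Look at your existing chromatograms first, since that's free. Then split one pellet between the two extractions and digest each both ways, which shows which step contributes most. Include cells treated with potassium bromate as a positive control.

If the background stays high, the Fpg comet assay avoids most of these artefacts and is better suited to detecting a small smoke effect.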